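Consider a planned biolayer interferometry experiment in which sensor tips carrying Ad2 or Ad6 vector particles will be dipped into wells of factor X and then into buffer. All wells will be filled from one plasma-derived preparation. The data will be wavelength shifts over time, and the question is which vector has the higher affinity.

Signal reflects binding plus any reagent-induced disturbance. Sharing reagent cancels that disturbance only if both vectors experience it equally. In SPR, plasma factor X can disturb certain adenovirus types; interferometry needs checking. Factor Xa is one suspect, so inhibit it in one portion with 125 µM GGACK for 30 minutes on ice. Mock-treat another, dialyze separately, requantify, and compare repeated cycles on fresh tips of each vector.

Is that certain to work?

No. The cause may differ, and treatment might alter binding. Accept stable, matching results, use treated protein throughout if it alone behaves, and otherwise withhold the ranking.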